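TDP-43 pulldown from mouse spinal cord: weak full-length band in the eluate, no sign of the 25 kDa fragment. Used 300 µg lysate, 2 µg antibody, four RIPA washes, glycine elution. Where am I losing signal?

You are probably losing the fragment before the pulldown, because it is largely RIPA-insoluble and leaves with the clearing pellet. The weak full-length band more likely reflects extraction, washing or elution.

1. Sonicate and add Benzonase with magnesium to release nuclear TDP-43. Extract the remaining pellet in 7 M urea, 2 M thiourea and 4% CHAPS, and blot it directly without boiling.
2. Check both antibodies' epitopes, since N-terminal antibodies miss this C-terminal fragment.
3. Four RIPA washes can strip bound antigen. Try three in 150 mM NaCl buffer with 0.1% NP-40.
4. Glycine may elute incompletely. Heat the spent beads in SDS sample buffer to recover the rest.
5. Your input is modest. Try 1 mg with 4 to 5 µg antibody overnight at 4°C.

To locate the loss, blot matched proportions of input, pellet, flow-through, first wash, eluate and boiled beads. Strong flow-through signal means poor capture, so dilute the RIPA fivefold in mild buffer or change antibody. Light chain also runs at 25 kDa, so use a conformation-specific secondary.

The fragment may be undetectable in healthy cord, so include a known positive. If you only need to detect it, the urea fraction is a better bet than any pulldown.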